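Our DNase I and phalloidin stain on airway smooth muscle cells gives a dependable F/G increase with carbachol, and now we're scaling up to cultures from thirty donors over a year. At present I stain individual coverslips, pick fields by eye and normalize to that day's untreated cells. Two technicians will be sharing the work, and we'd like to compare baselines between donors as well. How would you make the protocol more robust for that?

The biggest change is to replace daily normalization, which erases baseline differences, with a shared reference. Freeze a large single-passage bank from one donor and include it in every run.

Move to glass-bottom 96-well plates, with triplicate vehicle and carbachol wells and a latrunculin control. Standardize passage, density, serum withdrawal and fixation timing, and reserve single lots of serum and probes. Acquire about nine preset fields per well at fixed settings, with flat-field correction and automated segmentation that excludes nuclei.

Run each donor on three separate days, split between technicians, with donor groups mixed across plates. Analyze log F/G in a mixed model accounting for donor and run, reporting baseline and carbachol response separately.

Before starting, have both technicians run the same three donors to check that donor differences exceed handling noise.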